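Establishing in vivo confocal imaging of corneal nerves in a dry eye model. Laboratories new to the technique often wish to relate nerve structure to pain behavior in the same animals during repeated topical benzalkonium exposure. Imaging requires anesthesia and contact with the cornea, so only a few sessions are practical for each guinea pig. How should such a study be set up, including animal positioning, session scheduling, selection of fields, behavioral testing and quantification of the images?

Use three imaging sessions per animal, with behavior always measured beforehand. Start with eight to ten animals per group, including saline controls imaged identically, and practice on separate animals.

1. Image about a week before induction, once hypersensitivity is established (about three weeks) and terminally at about five weeks. With continued 0.2% benzalkonium plus scopolamine, corneas tend to be swollen, sometimes ulcerated and nearly numb around day 10, turning hypersensitive by day 21, so an earlier session may capture acute injury. Timing may differ with your regimen, so confirm it with pilot slit lamp and filament checks.
2. Test habituated animals weekly, recording blinks and eye opening before filament thresholds. Test the day before imaging and allow at least three days afterward. Postpone benzalkonium until the next day in all groups.
3. Use isoflurane or ketamine with xylazine (about 40 and 5 mg/kg), with warming. Support the animal on an adjustable platform, turning its head until the corneal apex faces the objective squarely. Apply topical anesthetic and carbomer gel, and lubricate the other eye.
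4. With an HRT Rostock module, collect 400 by 400 micrometer fields just beneath the basal epithelium, within about five minutes per eye. Folds mean too much pressure.
5. Select five to eight central fields with minimal overlap, judging focus rather than nerve abundance.
6. Trace coded images in NeuronJ, reporting nerve length in mm/mm² as primary and averaging per animal. Relate it to behavior with a mixed model including group and time.

Finish with beta III tubulin whole mounts, because haze can hide fibers and mimic nerve loss.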